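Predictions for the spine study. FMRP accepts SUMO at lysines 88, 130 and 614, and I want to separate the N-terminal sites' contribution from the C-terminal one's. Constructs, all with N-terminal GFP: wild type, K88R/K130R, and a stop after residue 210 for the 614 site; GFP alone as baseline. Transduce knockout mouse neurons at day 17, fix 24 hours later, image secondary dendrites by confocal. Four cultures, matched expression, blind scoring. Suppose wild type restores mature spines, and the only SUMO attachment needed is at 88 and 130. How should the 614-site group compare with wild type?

If SUMO is needed only at 88 and 130, a protein lacking just the 614 site should rescue like wild type. The question is whether a stop after residue 210 gives that protein, and it does not. FMRP is about 630 residues long, so the stop removes roughly two thirds of it.

The fragment keeps the N-terminal Agenet domains, KH0 and both required lysines. It loses KH1, KH2 and the RGG box, which provide most of the RNA binding and polyribosome association, along with the nuclear export signal and the regulatory phosphorylation region around serine 500. Since it retains the nuclear localisation region, it may also accumulate in the nucleus.

For these losses not to matter, the N-terminus alone would have to restore spine maturation. That is very unlikely, because rescue depends on FMRP binding, transporting and regulating dendritic mRNAs. SUMO attachment can adjust those activities but cannot replace them, and knockout neurons have no full-length FMRP for the fragment to partner with. Matched expression and blind scoring will make the measurement reliable without telling us which missing part caused a defect.

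Failed rescue could therefore be misread as a requirement for SUMO at 614, even though, on our assumption, there is none. The construct should be replaced with full-length GFP-FMRP K614R, which is predicted to match wild type, while K88R/K130R should fail to rescue. Adding the triple K-to-R mutant would test for any further contribution from 614 once the N-terminal sites are gone.

As currently designed, the 614-site group should rescue poorly or not at all. Expect fewer mature spines and more long, thin protrusions than with wild type, probably close to GFP alone, because the truncation removes the main RNA-binding machinery.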